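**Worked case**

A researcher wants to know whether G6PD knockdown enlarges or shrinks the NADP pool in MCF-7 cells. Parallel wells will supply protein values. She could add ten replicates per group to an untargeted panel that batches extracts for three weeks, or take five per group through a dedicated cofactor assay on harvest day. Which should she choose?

Unequal growth is the obvious worry, but the protein values account for it. More important is the interval before measurement, during which unstable molecules turn into other things. The F protein of refrigerated respiratory syncytial virus, for example, loses its original shape within days. Her cofactors probably degrade and interconvert as well, and if the groups differ in their losses, ten replicates would merely make a biased answer more precise.

She should choose the dedicated assay, since an untargeted panel can give the wrong sign. She should extract in cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid, neutralize after three minutes on ice, and quantify both forms by targeted LC-MS that day. Before reporting a direction, she should confirm comparable spike recovery between groups and see whether pentose phosphate intermediates tell a consistent story.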